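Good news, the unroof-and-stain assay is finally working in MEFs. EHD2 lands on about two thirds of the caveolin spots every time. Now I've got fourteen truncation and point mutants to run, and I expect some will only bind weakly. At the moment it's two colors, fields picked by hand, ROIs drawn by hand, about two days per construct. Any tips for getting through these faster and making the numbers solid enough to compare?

Automate the analysis first, and measure EHD2 intensity at every caveolin spot, because yes/no overlap will miss weak binders.

1. Add a membrane stain to outline sheets automatically, and choose tiled fields without viewing EHD2.
2. Batch detect caveolin spots in Fiji or CellProfiler, measuring EHD2 minus local background. Use shifted positions as the chance baseline, and validate on your hand-scored images.
3. Run four or five mutants per batch, with wild type and tag alone, normalizing to that day's wild type.
4. Check expression in intact cells, and use a common tag, since truncations may lose the antibody epitope. EHD2 knockout cells prevent recruitment through endogenous oligomers.
5. Keep the unroofing-to-fixation delay short and constant, as weak binders wash off.
6. Collect 15 to 20 sheets in each of three independent preparations, treating preparations as your replicates.
7. For weakly positive mutants, add clathrin as a third color and check that signal persists at caveolae away from it. Protein on adjoining clathrin can beat the shifted baseline without binding caveolae.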